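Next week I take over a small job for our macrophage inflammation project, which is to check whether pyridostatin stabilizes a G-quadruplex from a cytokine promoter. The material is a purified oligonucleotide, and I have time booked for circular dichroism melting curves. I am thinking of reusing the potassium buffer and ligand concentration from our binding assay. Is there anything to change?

A melting curve arises as heat unfolds the DNA, and a stabilizing ligand moves the transition to a higher temperature. I would hesitate to copy assay conditions for antibody staining of stimulated macrophages, since simultaneous LPS eliminates pyridostatin's BG4 increase in one mouse line. My cuvette contains neither cells nor LPS, so that concern does not apply.

I will anneal the oligonucleotide, melt it with ligand or matched vehicle, subtract blanks and compare midpoints across replicates. I am keeping the binding assay's buffer and concentration.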